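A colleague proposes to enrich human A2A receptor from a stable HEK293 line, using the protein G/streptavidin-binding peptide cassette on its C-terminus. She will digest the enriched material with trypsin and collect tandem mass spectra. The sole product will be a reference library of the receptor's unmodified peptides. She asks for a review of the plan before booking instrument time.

An unmodified peptide has the same identity however well its parent receptor signals. Tag position does matter for cAMP work in stable HEK293 lines, where A2A with this C-terminal cassette needs around 20 to 30 times more agonist than with an N-terminal one. Here, however, the receptor serves only as a source of peptides, and no conclusion rests on its response to agonist. She should enrich and digest as planned, assign the spectra against the construct's sequence, and enter the native receptor peptides in the library. The booking can go ahead.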